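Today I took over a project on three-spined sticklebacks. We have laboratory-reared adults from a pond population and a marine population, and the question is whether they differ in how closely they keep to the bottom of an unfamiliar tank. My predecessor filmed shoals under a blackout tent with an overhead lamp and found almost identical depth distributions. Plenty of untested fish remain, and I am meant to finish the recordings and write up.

More shoals under the tent would sharpen the estimate, but what if the populations differ in their reaction to being out in the open? The tent could remove the trigger. Some zebrafish mutants hug the bottom when exposed to a room yet swim normally when enclosed, while others rise to the surface only when enclosed. Wild types can look the same throughout, so trying only my marine fish without the tent would settle nothing.

I will divide both populations between the tent and an uncovered table in the centre of the room, holding the tank and water depth constant and matching brightness as closely as I can. Each group of ten will settle for five minutes and be filmed for ten, giving one average for each third of the water column. I will estimate pond minus marine in each setting and test whether those differences differ.

I can report similarity only if both sets of intervals exclude a meaningful gap. I am borrowing from narrow evidence in another species, so I will also watch whether covering the home tanks changes where these fish swim.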